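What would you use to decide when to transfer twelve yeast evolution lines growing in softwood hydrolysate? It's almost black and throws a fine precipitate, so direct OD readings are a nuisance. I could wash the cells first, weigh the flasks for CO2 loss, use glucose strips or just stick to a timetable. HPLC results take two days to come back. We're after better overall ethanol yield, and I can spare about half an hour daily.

I'd weigh the flasks. CO2 loss tracks ethanol, ignores colour and precipitate, and takes about ten minutes for twelve lines.

1. Fit airlocks and include an uninoculated flask to correct for evaporation.
2. Run one batch to completion, confirmed by HPLC, including xylose if your strain uses it. With 100 mL at 50 g/L fermentable sugar, expect about 2.3 g loss, so a 0.01 g balance will do.
3. Swirl and weigh daily, transferring 2 to 5% when a line reaches about 90% of that loss. Transferring earlier mainly rewards fast glucose use. If a line keeps stalling short, try 10 g/L yeast extract so selection can reach the last sugars, and later screen its clones in production medium.
4. Every five transfers, freeze stocks and check yield by HPLC, since serial transfer selects for growth and yield may not follow.

Glucose strips miss mannose, which is abundant in softwood, and washing cells is too slow. A timetable is fine once finishing times settle.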